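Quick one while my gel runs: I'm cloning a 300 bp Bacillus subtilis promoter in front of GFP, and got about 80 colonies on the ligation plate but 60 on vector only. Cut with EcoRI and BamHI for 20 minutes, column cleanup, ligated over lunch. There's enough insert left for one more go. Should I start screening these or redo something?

Screen these first and save the insert. At best about a quarter are right, and 80 versus 60 could be chance, but colony PCR will tell you in a few hours.

Pick 24 onto a patch plate and use primers flanking the cloning site, with empty vector as a control. Positives will run about 300 bp larger. Check the plate under blue light too, since many Bacillus sigma A promoters work in E. coli, though a dark colony could still be correct. Miniprep and sequence two or three hits.

If none are positive, these are the likely causes, in order:

- The vector was incompletely cut. Singly cut plasmid recloses easily, and a column removes neither that nor uncut plasmid. Digest 1 µg with 10 to 20 units of each enzyme for 1 to 2 hours in a compatible buffer, dephosphorylate, and gel purify.
- The fragment between the sites went back in. Anything over roughly 50 bp can survive the column, and gel purification fixes this too.
- The insert ends were not cut. If it is a PCR product, check that the primers leave about 4 to 6 bases outside each site, and that the promoter has no internal sites.

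To tell these apart, transform the same amount of cut vector without ligase. A similar count means uncut plasmid, while far fewer colonies means religation. Single digests run beside uncut plasmid will show whether either enzyme is failing.

For the repeat, use 50 ng of vector and a threefold molar excess of insert, which is only 9 ng for a 5 kb plasmid. Ligate for an hour at room temperature or overnight at 16 °C, alongside a vector-only control. Before committing the last of the insert, reamplify a little with a proofreading polymerase so you have a reserve.

If background persists, cut the finished ligation with an enzyme whose only site lies in the discarded piece of polylinker.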